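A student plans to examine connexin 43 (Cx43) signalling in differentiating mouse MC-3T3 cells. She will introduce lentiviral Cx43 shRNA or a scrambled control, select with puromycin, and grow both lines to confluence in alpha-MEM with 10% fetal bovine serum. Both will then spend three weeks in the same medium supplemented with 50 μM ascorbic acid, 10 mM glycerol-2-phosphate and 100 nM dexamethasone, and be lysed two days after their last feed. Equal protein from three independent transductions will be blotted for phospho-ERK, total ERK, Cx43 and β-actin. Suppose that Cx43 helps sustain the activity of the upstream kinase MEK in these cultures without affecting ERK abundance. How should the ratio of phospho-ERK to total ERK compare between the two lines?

If Cx43 helps sustain MEK activity, removing it should slow ERK phosphorylation while phosphatases continue to reverse it. With ERK abundance unchanged, a smaller fraction will be phosphorylated. The question is whether anything in these cultures would hide that shift.

One possibility is that the knockdown fades over three weeks, through silencing or overgrowth by weakly expressing cells. Cx43 would have to recover substantially to erase the effect, which is unlikely with an integrated, selected construct in confluent cells that divide slowly. Her Cx43 blot also checks this in the same lysates.

Another is that phospho-ERK could be too low to compare. Two days after feeding, the acute serum response will have passed, and dexamethasone can induce the phosphatase MKP-1. However, both lines receive the same treatment, and it would have to push the control signal close to background to conceal a difference in MEK input. Osteoblastic cells in 10% serum on their own collagen matrix normally retain detectable ERK phosphorylation. The delay after feeding actually suits a question about sustained activity.

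She should therefore expect a lower ratio of phospho-ERK to total ERK in the Cx43 shRNA line than in the scrambled control, with reduced Cx43 and similar total ERK and β-actin. The reduction will probably be partial, because growth factor receptors and integrins also feed into MEK, and its size will depend on the depth of knockdown and how much MEK activity relies on Cx43.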